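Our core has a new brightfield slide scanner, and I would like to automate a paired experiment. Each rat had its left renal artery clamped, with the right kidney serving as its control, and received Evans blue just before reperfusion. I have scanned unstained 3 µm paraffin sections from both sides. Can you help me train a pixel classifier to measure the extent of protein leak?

Train it on serial sections immunostained for albumin. A scanner uses transmitted light just as a microscope does and can likewise miss leaked dye, so your current images would mostly teach it to find blood. Quench peroxidase and check antibody-free injured slides. Then mask vessels and reabsorption droplets, and measure the percentage of tubules with luminal or diffuse cytoplasmic staining per zone. Keep the existing scans for mapping reperfusion through blue red cells. Evidence here is limited, so overlay a few image pairs to confirm the mismatch.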